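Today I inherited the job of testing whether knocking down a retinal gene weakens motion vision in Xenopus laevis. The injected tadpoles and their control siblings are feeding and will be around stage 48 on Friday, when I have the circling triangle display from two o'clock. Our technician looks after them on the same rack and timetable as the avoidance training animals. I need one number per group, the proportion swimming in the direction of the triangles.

Above all, I must get both groups off food by two on Thursday. They are filter feeders, so that means fresh medium as well as a sign asking the technician to pass over their tanks until I finish on Friday. The neighboring animals need meals before and during training in order to learn, but mine need to be moving, and a tadpole with a full gut frequently is not.

My number is really a product: the proportion I can score times the proportion of those that follow. Idle controls could look as blind as any knockdown, hiding a real defect, and throwing out idle animals would waste injections.

On Friday I will keep food out of the dishes, read directions at 15 minutes, reverse the triangles for another 15, and average the two readings. Then they eat. If scores are poor, I will look for stillness and stray food first.

I have only practical lore behind the 24 hours, so I will check activity and health in a few fasted spares beforehand.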